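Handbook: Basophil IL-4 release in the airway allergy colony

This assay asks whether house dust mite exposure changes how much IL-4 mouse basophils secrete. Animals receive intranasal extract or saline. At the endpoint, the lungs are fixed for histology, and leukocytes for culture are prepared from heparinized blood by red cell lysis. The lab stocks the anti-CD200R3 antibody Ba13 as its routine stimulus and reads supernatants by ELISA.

Use Ba13 as usual. The situation that calls for a substitute is enzyme-digested lung, where Ba13 may evoke no release and a 3-hour stimulation with anti-FcεRIα (MAR-1, 1 µg/mL) is preferred. These cultures come from undigested blood, where Ba13 is an established basophil activator.

1. Count basophils in each sample by flow cytometry, because a change in abundance could be mistaken for a change in responsiveness.
2. Divide each sample among Ba13, isotype and medium-only wells. Each treatment group needs its own controls, since allergen exposure may shift basal secretion.
3. Apply the routine dose and incubation time to every sample, so that the groups remain comparable.
4. Spin the plate and assay the supernatants, avoiding the pellet so that only released IL-4 is measured.
5. Confirm that Ba13 exceeds isotype in the saline group. Reports on these antibodies are not uniform across labs, even for lung, so verify activity locally.
6. Subtract each sample's isotype value and compare groups alongside their basophil counts, which helps separate induced release from background and cell number.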